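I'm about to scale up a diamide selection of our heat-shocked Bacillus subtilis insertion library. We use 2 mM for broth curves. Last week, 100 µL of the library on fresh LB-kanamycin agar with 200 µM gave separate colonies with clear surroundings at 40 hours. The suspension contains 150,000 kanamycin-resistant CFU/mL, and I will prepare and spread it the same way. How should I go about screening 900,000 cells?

Go ahead at 200 µM. Trouble arises when a diamide dose is borrowed from broth, where cultures recover from levels that prevent colonies. Yours already works on agar with the same library and handling, so no further titration is needed.

Each plate receives 150,000 × 0.1 = 15,000 CFU, so pour 60 fresh plates, plus antibiotic-only counting controls. Siblings mean you will sample fewer than 900,000 independent insertions. Transfer colonies to diamide-free kanamycin agar at 16, 24 and 40 hours, then confirm each against the parent in your usual broth assay.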